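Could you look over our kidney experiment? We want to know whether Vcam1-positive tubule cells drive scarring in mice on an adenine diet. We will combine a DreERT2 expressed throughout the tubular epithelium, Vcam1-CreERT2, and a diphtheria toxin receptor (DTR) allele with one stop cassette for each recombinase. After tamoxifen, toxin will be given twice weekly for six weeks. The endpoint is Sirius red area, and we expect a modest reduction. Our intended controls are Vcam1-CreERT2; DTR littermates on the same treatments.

I would add littermates carrying only the tubular Dre and DTR. In liver, with Alb-DreERT2 and p16-CreERT2, four weeks of CCl4, tamoxifen and toxin produce very mild extra fibrosis in zones 1 and 2 of mice with the broad driver and DTR, even without Cre. Controls lacking the broad driver do not show it. Whether kidney behaves this way is something to find out in your own mice, but you have a lineage-wide driver, weeks of toxin and a damage readout. If the cause is leakage through the one stop left after Dre acts, much of your tubular epithelium could be vulnerable, and the added scar could hide a modest benefit.

1. Breed for Dre; DTR littermates now, alongside the ablation animals.

2. Put a few through tamoxifen and the whole six weeks of adenine, half with toxin and half with vehicle. Run toxin-treated mice lacking Dre beside them. Do not shorten this pilot, since any background could build with time.

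3. Code the slides and score Sirius red separately in cortex, outer medulla and inner medulla. Look for extra collagen in the Dre carriers, especially away from the usual injury.

4. If you see it, start by making Dre; DTR mice given both tamoxifen and toxin your main comparator. I expect them to serve better because they would carry the same background as the ablation group. Calculate the effect in each region as the ablation mean minus their mean.

5. If space permits, also keep your Cre; DTR group and a group with both drivers but no DTR, all on identical diet, tamoxifen and toxin schedules.

6. If the background approaches the reduction you expect and is worse with toxin than vehicle, try less toxin. Recheck both scarring and clearance of Vcam1-positive tubule cells before the main run.

If you have room for just one control in that run, give the cages to Dre; DTR littermates treated exactly like the ablation mice.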